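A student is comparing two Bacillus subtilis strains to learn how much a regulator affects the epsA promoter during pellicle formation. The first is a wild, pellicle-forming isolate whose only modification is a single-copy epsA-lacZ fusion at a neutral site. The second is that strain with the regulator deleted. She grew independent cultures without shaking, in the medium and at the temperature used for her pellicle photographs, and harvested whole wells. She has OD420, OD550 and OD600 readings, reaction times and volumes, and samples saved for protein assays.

Divide the mutant's activity by the wild type's, using these two strains as they are. The justification follows from how the activities arise.

Let B be wild-type activity under the chosen conditions, and let deleting the regulator multiply it by R. The strains then give B and B × R, whose ratio is R.

Suppose both also lacked a polysaccharide gene, to ease pipetting. That deletion would contribute a factor M, and the two mutations together could contribute an interaction factor I. The activities would be B × M and B × M × R × I, giving a ratio of R × I. Thus M cancels but I survives, and it can make almost no effect look about twofold. Evidence for this is limited to one regulator and promoter in another species, but such a design would call for an intact pair and an interaction test.

Here the reporter and the regulator deletion are the only changes, so I never enters. The cultures also grew under the pellicle conditions, so R is the relevant one. No additional strains are needed.

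The remaining steps are routine.

1. Confirm that pellicle and liquid were thoroughly dispersed and that OD600 came from the assayed suspension. If clumps persisted, cross-check with the protein samples, because underestimated biomass inflates activity.
2. Calculate Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600) for each culture.
3. Take natural logarithms, and let d be the mutant mean minus the wild-type mean. Then R = exp(d).
4. Calculate the confidence interval as exp(d ± t × SE), where SE is the standard error of d and t is the appropriate critical value.
5. Report R, its interval and the absolute difference in Miller units.

A ratio tightly bounded near one means no substantial transcriptional effect, and other matrix promoters would then deserve a look.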